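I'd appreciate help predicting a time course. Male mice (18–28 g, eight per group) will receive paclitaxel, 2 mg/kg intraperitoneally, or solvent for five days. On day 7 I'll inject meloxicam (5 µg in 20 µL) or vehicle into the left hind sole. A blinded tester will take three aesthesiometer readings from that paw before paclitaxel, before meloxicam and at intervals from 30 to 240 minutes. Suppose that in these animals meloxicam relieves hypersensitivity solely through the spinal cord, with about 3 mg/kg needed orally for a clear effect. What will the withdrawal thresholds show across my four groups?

Five daily doses of paclitaxel should produce clear mechanical hypersensitivity by day 7. If meloxicam relieves this only through the spinal cord, an injection into the paw can work only if enough drug enters the circulation and reaches the cord.

Much of it probably will be absorbed, so the amount is what matters. In an 18–28 g mouse, 5 µg is about 0.18–0.28 mg/kg. Even with complete absorption, that is roughly 11 to 17 times less than the 3 mg/kg needed orally. Meloxicam is well absorbed by mouth, so bypassing the gut cannot close that gap, and a somewhat earlier peak is unlikely to do so either. Drug leaving the paw is diluted through the body and heavily bound to plasma protein, with no preferential route to the cord. Systemic spread is therefore too small to be expected to give measurable relief. The concentration in the paw will be high, but under your assumption it has no useful action there.

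Injecting 20 µL into the sole may cause a small, brief dip in threshold at the earliest readings, which the meloxicam and vehicle groups will share.

All four groups should start with similar thresholds. The solvent plus vehicle and solvent plus meloxicam groups will stay near that baseline throughout. The paclitaxel plus vehicle and paclitaxel plus meloxicam groups will have fallen to similarly low thresholds before the day 7 injection and will remain there from 30 to 240 minutes. Expect two roughly flat, overlapping pairs of curves, separated by paclitaxel treatment, with no meloxicam reversal at any time point.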